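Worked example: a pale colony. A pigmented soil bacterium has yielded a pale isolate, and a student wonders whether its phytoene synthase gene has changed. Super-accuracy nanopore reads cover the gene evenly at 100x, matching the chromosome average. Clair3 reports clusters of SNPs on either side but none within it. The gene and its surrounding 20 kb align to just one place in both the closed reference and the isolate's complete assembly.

An absence of calls can mislead when a long repeat is also rich in variants. Reads then land on the wrong copy and dilute true alleles, sometimes without disturbing depth. That process requires a second, similar sequence, and this region occurs only once in both genomes. The neighbouring SNP clusters are no obstacle by themselves, since Clair3 usually handles dense variation well.

The student should therefore accept the ordinary reading, report that the well-covered gene matches the reference, and move on to other candidates for the loss of colour.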